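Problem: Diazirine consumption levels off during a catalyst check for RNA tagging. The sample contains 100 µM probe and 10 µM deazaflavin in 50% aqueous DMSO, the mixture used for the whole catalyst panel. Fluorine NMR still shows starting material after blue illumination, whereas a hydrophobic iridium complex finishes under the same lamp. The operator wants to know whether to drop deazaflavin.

Retest it in buffer first. Under light, deazaflavin turns DMSO into dimethyl sulfone, which speeds its own destruction, so the panel's solvent understates its activity.

Combine 980 µL of PBS (pH 7.4) with 10 µL each of 10 mM probe and 1 mM deazaflavin in DMSO. Sparge with argon for 10 minutes, irradiate at 450 nm, and compare with a dark control at 1, 2, 5 and 15 minutes.

This 2% carryover is tolerated, but the upper limit is unknown. To confirm the cause, check the stalled sample for lost catalyst absorbance and a sulfone ¹H signal near 3.1 ppm.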